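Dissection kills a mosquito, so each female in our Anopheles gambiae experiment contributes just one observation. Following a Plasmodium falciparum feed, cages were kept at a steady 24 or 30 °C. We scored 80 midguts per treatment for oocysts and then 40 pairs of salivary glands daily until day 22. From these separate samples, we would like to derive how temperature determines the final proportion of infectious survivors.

Give the passage from oocysts to gland sporozoites its own probability, C, and let it differ between temperatures. The reason becomes clear on following a cohort.

Among N survivors, an expected N × O had established oocysts. Only N × O × C have infections that will ever reach the glands. If a fraction F(t) of those have arrived by day t, a randomly chosen female tests positive with probability O × C × F(t). Each day's count is therefore binomial, with 40 trials and that probability.

The samples identify different terms. Midguts determine O, the timing of the rise in gland positives determines F, and the final height determines O × C. Dividing that height by O isolates C, provided the curve has flattened.

Taking the midgut result as the final answer forces C to equal one. This is nearly true at 24 °C. Past 28 °C, however, heat also defeats established infections, and at 30 °C only about 15% should be expected to succeed, although they do so quickly. That size is tentative, so let your own plateau decide it.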